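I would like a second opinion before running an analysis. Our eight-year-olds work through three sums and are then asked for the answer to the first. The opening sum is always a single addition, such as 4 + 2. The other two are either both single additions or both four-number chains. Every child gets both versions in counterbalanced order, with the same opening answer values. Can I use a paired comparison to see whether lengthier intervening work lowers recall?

Yes, you can. Such comparisons mislead when the delay conditions differ in how many remembered answers came from multi-step sums, because children recall those answers worse regardless of the wait. Your tested answer comes from a single addition every time, so that cost cannot enter the contrast.

Calculate each child's proportion recalled in each version, scoring against the answer they originally gave. Report the mean paired difference with its confidence interval. It measures forgetting due to the extra intervening work, which includes both elapsed time and interference.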